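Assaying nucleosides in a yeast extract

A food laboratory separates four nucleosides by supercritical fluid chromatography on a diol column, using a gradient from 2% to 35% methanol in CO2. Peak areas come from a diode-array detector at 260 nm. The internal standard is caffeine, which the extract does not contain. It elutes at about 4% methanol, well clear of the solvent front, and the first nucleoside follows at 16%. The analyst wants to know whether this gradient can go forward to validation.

An early internal standard deserves a second look when its area is measured by electrospray mass spectrometry. A mobile phase that is mostly CO2 can make the spray pulse, so the standard's area scatters even while its retention time holds steady. In that setting, one starts the gradient a few points below the modifier level that the first analyte needs.

Here, however, the areas come from absorbance in a flow cell. The measurement involves no spray, and the low start usefully keeps caffeine away from the solvent front. The analyst should keep the 2% start and validate in the ordinary way.

1. Inject extract without caffeine to confirm that nothing overlaps its position.
2. Add the same amount of caffeine to every calibrator and sample.
3. Divide each nucleoside's area by the caffeine area, and fit that ratio against calibrator concentration.
4. Inject about six replicates of spiked extract, and calculate each ratio's relative standard deviation as 100 × standard deviation / mean.

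The gradient is acceptable if resolution, linearity, recovery and precision meet the laboratory's limits.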